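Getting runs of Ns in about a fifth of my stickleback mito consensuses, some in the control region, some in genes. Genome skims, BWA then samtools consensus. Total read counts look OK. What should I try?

Most likely mitochondrial depth is too low, which total read counts can hide.

1. Run samtools depth -a on good and bad samples. If the bad ones average below about 10 to 20x, sequence more or re-extract from muscle. Check your consensus depth cutoff too, as 3 to 5 good reads is usually workable.
2. If depth is good but drops at shared positions, suspect reference divergence. Remap with BWA-MEM to a closer mitogenome, or assemble with GetOrganelle.
3. If reads cover the Ns, look in IGV. Mapping quality zero suggests competing nuclear copies or a duplicate mito contig, so try the mito alone. Mixed bases suggest contamination or nuclear copies. A distant reference can inflate these calls, so if the bad samples share a lineage, try a reference from it before discarding them.
4. For gaps at the reference ends, rotate it and remap. Leave unresolved control region repeats masked.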